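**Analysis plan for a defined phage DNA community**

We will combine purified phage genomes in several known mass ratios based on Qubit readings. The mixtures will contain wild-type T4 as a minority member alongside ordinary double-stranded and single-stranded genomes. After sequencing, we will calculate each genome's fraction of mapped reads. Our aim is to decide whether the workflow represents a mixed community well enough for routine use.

**Expected behavior.** We will not score libraries solely on agreement with Qubit proportions. With single-stranded ligation, T4, whose cytosines carry glucosylated hydroxymethyl groups, reaches approximately two to three and a half times its nominal fraction. The excess is strongest at low input, and the remaining genomes preserve their relative amounts. A direct comparison with the recipe would make all of them look depleted.

**Library preparation.** All mixtures will undergo single-stranded ligation, which retains both T4 and single-stranded genomes. Multiple displacement amplification is excluded because it lowers T4's share a hundredfold to several hundredfold relative to ligation. Nextera is excluded because it recovers less T4 and misses most single-stranded DNA.

**Stock measurements.** T4 and an unmodified lambda control will be treated with RNase, purified in parallel and quantified by both NanoDrop and Qubit. If T4's NanoDrop-to-Qubit ratio stays substantially higher, its ratio divided by lambda's will define a working factor, k. Ordinary genomes will have k = 1.

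**Predictions.** For a genome with Qubit mass m, the predicted fraction will be km/Σ(km), summed over the mixture. For illustration, 8% T4 with k = 3 gives 24/(24 + 92), or about 21%. Because this adjustment is approximate and may err by a factor of two, we will report it beside the nominal value.

**Interpretation.** We will calculate observed fractions both with and without T4. A slight shortage of scarce single-stranded genomes is expected. Surplus T4 will be reported as an excess over Qubit input, with reduced dye binding named as the likely cause and preferential shearing or ligation as alternatives.

**Decision.** An unexpected T4 fraction will prompt remeasurement of its stock before any library is remade. We will adopt the workflow if the ordinary genomes keep their mutual proportions and T4 shows an excess of about the anticipated size.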